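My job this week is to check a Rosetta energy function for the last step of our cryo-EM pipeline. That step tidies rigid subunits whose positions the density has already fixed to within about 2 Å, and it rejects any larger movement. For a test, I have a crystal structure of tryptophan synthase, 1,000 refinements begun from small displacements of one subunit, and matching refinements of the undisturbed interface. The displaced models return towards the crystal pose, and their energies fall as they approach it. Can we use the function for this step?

I should ask whether my test leaves out any competitor that the function will face in use. In global docking, it easily could. A relaxed native begins in its funnel, random-start searches may never land in a deeper one elsewhere, and a bad function then looks good. If we were choosing binding sites by energy, I would generate rivals with replica exchange before believing a pass.

Our pipeline, though, takes the placement from the density and forbids large moves. A deep minimum on the far side of the subunit can never be selected. The relevant poses all lie within about 2 Å, inside the roughly 3–4 Å range over which refinement works, and my displaced starts sample that neighbourhood directly.

The ordinary local test is therefore the right one. I will plot interface energy against interface RMSD, overlay the reference refinements, and document the return to the crystal pose. These results support using the function for this tidying step, and I will write up the recommendation for that purpose.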